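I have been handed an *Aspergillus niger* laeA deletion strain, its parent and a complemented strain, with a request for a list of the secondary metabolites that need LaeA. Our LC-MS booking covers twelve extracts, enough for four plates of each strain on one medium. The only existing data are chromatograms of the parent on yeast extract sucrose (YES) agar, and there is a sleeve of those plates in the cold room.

Each peak will reflect both the genotype and what the colony was fed. On YES, the fungus makes asperrubrol, atromentin and JBIR86 even without LaeA, whereas on Czapek yeast autolysate (CYA) agar it needs LaeA for all three. Those convenient plates would leave real dependencies off my list, so I will pour CYA and accept losing a couple of compounds from the profile.

I will grow all three strains for seven days at 25 °C in darkness. Then I will extract three plugs per plate with ethyl acetate, dichloromethane and methanol, dry the extracts and redissolve them in methanol. I need to look for gains as well as losses in peak area, and see whether complementation reverses them. I should also record pH, since the mutant's poor acidification could shift metabolites indirectly.

My list will be headed "LaeA dependence on CYA." An unchanged peak will mean only that LaeA is dispensable there, and anything missing from both parent and mutant will go down as untested.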